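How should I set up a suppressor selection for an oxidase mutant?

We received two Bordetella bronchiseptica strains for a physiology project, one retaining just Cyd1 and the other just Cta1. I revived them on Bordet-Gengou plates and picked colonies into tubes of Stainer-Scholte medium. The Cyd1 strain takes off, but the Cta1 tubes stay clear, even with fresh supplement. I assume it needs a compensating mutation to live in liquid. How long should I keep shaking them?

Hold off on the selection and pour some Stainer-Scholte (SS) plates. Cta1-only cells that will not start from Bordet-Gengou (BG) grow much like wild type once they have formed colonies on SS agar. Fresh supplement leaves your troublesome transfer unchanged, and prolonged shaking could select mutations you never needed.

Solidify your supplemented broth with about 1.5% agar. Take a typical colony from a 72-hour BG plate, checking hemolysis, and restreak it once. Keep it at 37°C until you can pick colonies, probably two or three days. Then put single colonies into SS broth and shake at 37°C. Treat wild type and your Cyd1 strain identically, and dilute at least three starters each to OD600 0.1 for curves and viable counts.

Nobody knows why this works, although it separates the nutritional change from the move into liquid. It is a qualitative finding in one background, so compare equally dense inocula from both agars. If only the SS inoculum grows, blame culture history, and sequence it against its parent to check for suppressors. If neither grows, suspect a real defect.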